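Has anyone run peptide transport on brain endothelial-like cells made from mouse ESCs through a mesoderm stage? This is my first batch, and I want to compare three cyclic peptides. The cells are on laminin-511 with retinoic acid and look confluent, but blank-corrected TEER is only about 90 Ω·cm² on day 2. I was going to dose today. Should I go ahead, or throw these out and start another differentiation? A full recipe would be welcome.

Keep them, but don't dose today. A low day-2 value is ordinary for these cells. People expect a 48-hour peak because many human protocols have one, but the mouse cultures climb for about a week and then stay level for several days. Dosing now would largely measure gaps between cells and blur your three peptides together.

Carry on feeding and measuring this batch. It may level off too low, though, because laminin-511 tends to yield about half the resistance of collagen IV/fibronectin. Here is how I would set up the next one.

1. Treat 12-well, 1 µm PET inserts with collagen IV at 80 µg/mL and fibronectin at 20 µg/mL.
2. Put down a million strained cells per cm² in mouse brain endothelial medium (5% serum, 5 ng/mL bFGF, 10 µM retinoic acid). Call that day 0.
3. Below the insert, use half endothelial and half astrocyte-conditioned medium, with bFGF, retinoic acid and 1.4 µM hydrocortisone. Add 10 µM Y-27632 for seeding. How much those last two each contribute is unknown.
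4. Feed daily with fresh retinoic acid. Without it, you are unlikely to get much past 100 Ω·cm².
5. Plot (ohms − blank ohms) × area every day, and run the peptides where the curve goes flat. That should fall between days 5 and 10, so pencil in day 7 or 8.
6. Require 300 Ω·cm² or more. That bar was chosen for antibodies, so include a non-transported peptide of similar size to see whether it is strict enough.
7. Work out Papp = (dQ/dt)/(A × C₀) from the receiver accumulation rate, area and donor concentration. Then use a cell-free insert to get 1/Pe = 1/Papp − 1/Pblank.

The numbers haven't been established across lines, so your daily plot matters more than my dates. Any ranking will still need checking in vivo.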